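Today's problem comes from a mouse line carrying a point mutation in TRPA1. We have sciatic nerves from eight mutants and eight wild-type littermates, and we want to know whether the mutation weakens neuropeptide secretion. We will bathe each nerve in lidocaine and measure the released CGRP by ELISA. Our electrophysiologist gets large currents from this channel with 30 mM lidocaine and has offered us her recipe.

Notice that the 30 mM comes from patch clamp. Currents can need that much, but for secretion you should use 10 mM.

Why go lower? At 10 mM, release depends on TRPA1 and TRPV1 so heavily that losing either removes over nine tenths of it. At 30 mM, normal nerves actually release less, while nerves lacking the channels start releasing through another route, fed partly by internal calcium stores. The groups meet, and you could pronounce a dead channel healthy.

So dissolve lidocaine hydrochloride monohydrate at 2.89 mg/mL in carbogen-gassed synthetic interstitial fluid containing 1.5 mM calcium, and confirm pH 7.4. Wash each nerve for 30 minutes at 32°C. At that temperature, give it five minutes each in buffer, buffer, lidocaine and buffer. Stimulate only once, because responses can desensitise. Subtract the second fraction's CGRP from the third's, and compare genotypes by Mann–Whitney test.

Nobody should call 10 mM a proven optimum, since the evidence covers just two concentrations. If you can get double-knockout nerves, check that your solution leaves them silent.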